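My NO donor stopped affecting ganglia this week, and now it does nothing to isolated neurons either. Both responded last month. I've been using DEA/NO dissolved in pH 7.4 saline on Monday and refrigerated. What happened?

Your DEA/NO has almost certainly decomposed. At pH 7.4 it starts releasing NO as soon as it dissolves, with a half-life of about 2 minutes at 37 °C and 16 minutes at room temperature. Refrigeration only slows that, so Monday's solution was largely spent within a day, which explains both preparations failing.

1. Make a 10 to 100 mM stock in ice-cold 10 mM NaOH, where it is much more stable. Keep it on ice in the dark and use it that day.
2. Dilute at least 1:1000 into buffered saline immediately before each application, keeping the delay consistent. Don't leave it sitting in a perfusion reservoir.
3. Test last month's effective concentration, with the same amount of NaOH as a vehicle control.

If fresh solution fails, suspect the powder, which degrades with moisture and air. Intact DEA/NO absorbs at 250 nm, so a 100 µM dilution in 10 mM NaOH should read about 0.65 in a 1 cm quartz cuvette. If it reads much lower, open a new vial and store it dry at -80 °C. For longer exposures, spermine NONOate gives steadier release.

Keep Monday's solution, because spent donor is a useful control for the breakdown products, and repeat this week's experiments with fresh stock.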